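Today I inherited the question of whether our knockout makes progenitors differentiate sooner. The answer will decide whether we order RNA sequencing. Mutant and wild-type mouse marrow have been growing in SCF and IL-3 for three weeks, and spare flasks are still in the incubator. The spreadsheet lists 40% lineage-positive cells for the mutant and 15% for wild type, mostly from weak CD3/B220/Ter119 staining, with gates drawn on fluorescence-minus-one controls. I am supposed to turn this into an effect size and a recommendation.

Before calculating anything, I need to know what those positives are. Three weeks in IL-3 favors mast cells, whose nonspecific antibody binding is invisible in a minus-one control. The false-positive fraction is about the mast cell fraction times the share of them crossing the gate. A mutant that simply grows more mast cells could therefore seem to make lymphoid or erythroid cells.

I will restain the spare flasks, with FcεRIα in a separate channel. Each genotype needs its own complete-panel control in which matched isotypes, carrying the same dye at the same concentration, take the place of the lineage antibodies. Every tube will be preincubated with Fc block and heparin, titrated to curb the binding without weakening fresh marrow positives. I will then gate just beyond each control's dim cloud.

This explanation rests on limited, qualitative evidence, so I will see whether the cloud is FcεRIα-positive and grows when I omit heparin. Then I can compare genotypes on the corrected percentages, splitting lineage-negative cells by FcεRIα. If only mast cell abundance differs, the sequencing should be designed around that finding.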